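When you test a Campylobacter jejuni mutant for autoagglutination, you usually expect impaired flagella to mean less settling, whether the cells are in PBS or broth. But a partial defect can be invisible in PBS and plain Mueller-Hinton (MH) broth, yet show in MH with 0.002% Tween-20. The evidence that the two plain media miss it is anecdotal.

The known case is the cjridA (cj1388) knockout of strain NCTC 11168, grown on MH agar. Its flagella are partly impaired. In MH with 0.002% Tween-20, it reproducibly agglutinates less than the wild type at 24 hours, falling between the wild type and an aflagellate mutant. Whether the recipe carries over to other mutants, strains or growth media isn't established.

Timing matters too. By about 48 hours, the mutant is no longer clearly different from the wild type even with Tween-20, though the evidence for this fading is anecdotal.

One plausible guess is that Tween-20 weakens adhesion enough to expose a difference in agglutination rate, but both strains might instead just finish settling in the plain media before they are read, in which case an earlier reading could work without detergent.

The precautions are cheap, so make MH with 0.002% Tween-20, read at about 24 hours, your default. Suspend cells to an OD600 of 1.0 in 5 mL in a glass tube, and remove the top 1 mL for the starting reading. Leave the rest undisturbed in air at room temperature, then read the top 1 mL again. The percentage drop in OD600 is your measure of autoagglutination. Run the parent and an aflagellate control, such as a pseC mutant, alongside. The parent should settle and the aflagellate control should stay suspended, but this doesn't guarantee that a partial defect will show.

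For a new mutant, also run a pilot, which costs only extra tubes. Split the parent, mutant and aflagellate cultures among PBS, plain MH and MH with Tween-20. Read separate tubes at about 2, 6, 24 and 48 hours, so that you can catch an early gap even if both parent and mutant have cleared by 24 hours.

If PBS or plain broth already separates mutant from parent, the usual medium is still right, so keep it and read when the gap is clearest. If the gap appears only with Tween-20, use that medium and confirm the defect by complementation. If no condition shows a gap, judge the flagella by motility and microscopy instead. Include MH agar for those tests, because the cjridA motility defect disappears on Brucella and brain heart infusion agar.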